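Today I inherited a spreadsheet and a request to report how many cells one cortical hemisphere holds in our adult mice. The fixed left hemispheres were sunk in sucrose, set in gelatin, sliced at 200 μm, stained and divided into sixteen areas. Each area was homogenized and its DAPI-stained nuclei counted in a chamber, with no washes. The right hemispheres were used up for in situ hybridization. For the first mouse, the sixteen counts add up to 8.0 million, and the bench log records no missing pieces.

I am tempted to write down 8.0 million, but that is only the number that reached the homogenizers. Slicing cortex and handling so many fragments can leave the sum roughly 25-30% short. A clean log and a protocol without washes don't rule that out, because the loss need not be visible.

Ideally I would count the opposite cortex unsectioned and scale each area by F = intact total / regional sum. Those hemispheres are gone. Our preparation does match the kind for which a factor near 1.4 is a reasonable stand-in, so my estimate is 8.0 × 1.4, or about 11 million cells.

Support for that factor is thin, so I will allow at least 1.25-1.6, which gives 10-12.8 million. I will show the raw count alongside and state that the factor is borrowed. Each area gets the same multiplier, which assumes equal proportional loss and leaves its percentage unchanged.

For the next few mice, I will ask to keep one side whole so that we can measure our own factor.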